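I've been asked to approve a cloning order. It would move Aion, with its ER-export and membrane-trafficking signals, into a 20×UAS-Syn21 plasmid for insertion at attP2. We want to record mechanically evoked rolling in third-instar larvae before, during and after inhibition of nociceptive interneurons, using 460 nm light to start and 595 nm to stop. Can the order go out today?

I notice that transcription, translation and delivery have each been maximised separately. Improving the last reduces the need for the other two, and too much of a tool can perturb cells that are supposed to be resting. My "before" recording would then be too low, and a return to that level would be mistaken for recovery of normal behaviour.

This is a known problem in these interneurons, though its mechanism isn't known. Enhanced Aion needs less expression than its parent, and 20×UAS impairs nociception before activation, while 5×UAS is enough for inhibition. I'll rewrite the order for pUAST-attB at attP2 and drop Syn21 as a precaution. When the flies arrive, I'll require dark-reared, retinal-fed larvae to match parental and no-retinal controls before I turn on either lamp.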